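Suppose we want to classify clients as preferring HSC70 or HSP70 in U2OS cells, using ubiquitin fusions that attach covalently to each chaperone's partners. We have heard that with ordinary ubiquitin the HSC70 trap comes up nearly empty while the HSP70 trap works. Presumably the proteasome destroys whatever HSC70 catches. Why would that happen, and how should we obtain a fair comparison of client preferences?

The natural first move is to subtract one hit list from the other. But a hit requires binding, conjugation and recovery, so absence need not mean a client doesn't bind. Changing only ubiquitin's lysine 48 to arginine takes HSC70 from almost no hits to hundreds or more, while HSP70 works either way. Degradation through lysine 48 chains would fit, though poor expression or conjugation could too. Whichever applies, wild-type traps would disguise a construct failure as client preference. We therefore build both traps with K48R and compare their enrichments over matched, nonconjugating K48R ΔGG controls.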